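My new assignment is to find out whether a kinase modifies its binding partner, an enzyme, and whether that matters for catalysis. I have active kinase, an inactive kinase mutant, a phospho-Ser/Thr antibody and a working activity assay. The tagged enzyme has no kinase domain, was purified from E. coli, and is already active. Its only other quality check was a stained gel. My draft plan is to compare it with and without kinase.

The enzyme came out of bacteria active, and nobody has checked its modification state. Host Ser/Thr kinases could have occupied the very sites I care about, making my kinase look ineffective and phosphorylation look unnecessary. The precedent is thin, so I need evidence from this preparation. Unless an intact mass shows it to be unmodified, I will prepare my own baseline.

After dialysis into 20 mM MOPS pH 7.5 and 1 mM DTT, I will hold some back untreated. The remainder gets two hours at 30°C in phosphatase buffer containing 1 mM MnCl₂, with lambda phosphatase or without it as a mock. I will raise the dose until the antibody signal levels off. Once I have repurified the enzyme, portions get an hour with 0.2 mM ATP, the appropriate metal, and either the kinase or its inactive mutant.

Every sample needs a phospho-to-tag ratio and an activity measurement on matched amounts. Losing both and regaining both would point to activation by phosphorylation, whereas loss without rescue might just be damage. Full activity after confirmed phosphate removal would mean it is unnecessary in my assay. Claiming a strict requirement will have to wait for site mapping and mutants.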